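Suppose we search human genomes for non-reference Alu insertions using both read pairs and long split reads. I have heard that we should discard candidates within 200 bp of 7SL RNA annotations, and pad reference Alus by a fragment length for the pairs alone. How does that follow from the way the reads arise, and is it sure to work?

It works well overall, leaving under about 3% false calls in human data, but its cost in true insertions is unknown.

A pair implies an insertion when one end anchors in the genome and its mate matches Alu. A fragment reaching into a reference Alu has those same ingredients, so the vulnerable zone is about one fragment long. Alignment inspection, though not error counting, shows insertion-like pairs flanking reference elements. A long split read crosses the junction itself and does not depend on fragment length, so it gets no pad.

Next, Alu descends from 7SL, but RepeatMasker files 7SL under srpRNA, outside an Alu mask. Candidates there are often false, on the evidence of unmatched PCR tests of gene-interrupting calls, and a random PCR sample easily misses them. The cause could be resemblance to Alu or general mismapping at multicopy loci. Excluding the neighborhood removes those calls either way.

So mask one fragment length around reference Alus for pairs, merge the survivors with unmasked long split-read calls, and delete everything within 200 bp of 7SL.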